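Evidence that a process has begun, or that its parts are in place, gives too hopeful an estimate of whether it finishes.

Carbon tetrachloride damages mouse liver after an enzyme activates it. Some mutants retain a band of cells that stain for this enzyme, so one expects a band of damage. Yet a single dose can leave no detectable injury, possibly because those cells activate too little to die.

Position can be as deceptive as presence. Certain intestinal cells in worm embryos normally rotate around the gut, carrying their nuclei along. In mutants, the nuclei may arrive without the cells turning, so an almost universal defect looks slight. Neither stain nor nucleus reports the event of interest.

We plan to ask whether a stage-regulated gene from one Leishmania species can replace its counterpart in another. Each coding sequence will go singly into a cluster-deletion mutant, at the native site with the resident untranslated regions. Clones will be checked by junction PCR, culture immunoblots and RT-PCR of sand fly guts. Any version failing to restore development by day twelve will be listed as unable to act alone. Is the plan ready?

The blot shows that the machinery works somewhere, and the transcript that it starts in the fly. They correspond to the enzyme stain and the moving nucleus, while the unmeasured event is protein accumulating in gut parasites. Expression will be overcredited if that step fails, and a competent gene may be listed as inadequate. The resemblance is one of logic only. Native-site Leishmania add-backs can pass these checks without detectable protein in flies, but why, and how often, is unknown.

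The plan needs two additions. Include an add-back of the whole cluster in its original order and spacing, and immunostain gut-derived cells from every line, using antibodies that recognise each version. Compare matching morphological stages, with the deletion as background. Sample before the lines diverge if expression starts that early, because in cells arrested before the expressing stage, missing protein may be either the reason or the result. List a version as unable to act alone only when it is properly expressed in the fly and fails where the whole cluster succeeds.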